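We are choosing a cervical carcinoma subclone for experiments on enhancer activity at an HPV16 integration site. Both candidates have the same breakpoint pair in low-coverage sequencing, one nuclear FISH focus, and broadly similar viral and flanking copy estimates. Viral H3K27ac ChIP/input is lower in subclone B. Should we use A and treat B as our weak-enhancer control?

Postpone that choice until you know how many viral copies belong to the mapped array in each subclone. Viral ChIP/input averages over every copy, so B could have an equally active site diluted by a silent, virus-only array. With just two host junctions, such an array can escape sequencing, and neither a solitary focus nor concordant copy estimates eliminates it.

Using the ChIP passages, run viral-probe Southerns with a noncutter for episomes and a single cutter for arrangement. Tandem genomes appear at 7.9 kb, apart from the predicted virus-host bands. Take the virus-host bands' share of lane signal and multiply by total copies, which equal ploidy × viral depth / baseline host depth. Verify that number against the longest alternating arrays in virus-and-flank fiber-FISH, inspecting some hundred viral fibers and including flankless ones.

Then rank the subclones by enrichment on junction-spanning fragments and adjacent host DNA. Crediting all viral reads to the site would inflate its signal. Also compare fusion RNA with total E6/E7 RNA. B is a suitable control only if the site-specific evidence shows weaker activity.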